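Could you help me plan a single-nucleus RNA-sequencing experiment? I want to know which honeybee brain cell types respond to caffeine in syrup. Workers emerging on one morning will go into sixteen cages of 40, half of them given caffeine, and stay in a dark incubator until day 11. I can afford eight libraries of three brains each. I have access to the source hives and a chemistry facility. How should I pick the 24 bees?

Collect more bees than you will sequence, at random from all sixteen cages, and find out which are nurse-like and which are forager-like before you pool any brains.

Caged workers of identical age separate into these states by day 8, even in darkness. About ten times as many brain genes differ in expression between the states as between gut microbiota treatments, although how state compares with caffeine isn't established. The forager-like share also varies among cages by more than chance. With only twelve brains per treatment, an uneven draw could pass for a caffeine response or bury one.

1. Weigh each bee and its gut. Have someone unaware of its treatment score degeneration of the hypopharyngeal glands, which make brood food.
2. Store each brain and carcass at −80°C under a shared number.
3. Collect nurses and returning pollen foragers from the source hives as references.
4. Soak each gutted thorax and abdomen in hexane for ten minutes to extract the cuticular hydrocarbons. Concentrate to about 100 µL and run gas chromatography–mass spectrometry.
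5. Divide each peak area by that bee's total, and cluster caged and reference bees together using Euclidean distances and Ward's criterion.
6. See whether the caged bees divide between the references, allowing for some intermediates. If they do, your samples mix states. Use weights and glands as supporting evidence: forager-like bees average lighter bodies and guts and more degenerated glands.

For a mixed sample, the first thing to try is choosing classified brains so that caffeine and control libraries have the same state composition. The benefit is unproven, and you would spend extra bees and lose any part of the caffeine effect that works through a change of state. Compare the forager-like shares of the two treatments, then try balancing in a small batch before booking the remaining libraries.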